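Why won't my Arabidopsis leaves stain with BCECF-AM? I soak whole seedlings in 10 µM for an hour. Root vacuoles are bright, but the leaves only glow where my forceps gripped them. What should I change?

The cuticle is keeping the dye out. Roots absorb it readily, and your forceps made an entry point in the leaves. I'd change the delivery before raising the concentration, in this order:

1. Vacuum infiltrate. Submerge seedlings in fresh 10 µM BCECF-AM in half-strength MS with MES, pH 5.8, plus 0.02% Pluronic F-127. Apply gentle vacuum for one to two minutes, release slowly and repeat until the leaves look dark and translucent. Incubate for an hour in the dark, then wash twice for five minutes. Pulling back the plunger of a capped syringe works if you have no pump.

2. For larger leaves, push the solution through the underside with a needleless syringe and image away from the contact point.

3. If loading stays patchy, peel off the lower epidermis with tape and float the exposed side on dye to load mesophyll. For epidermal cells, cut strips and image a few cells in from the edge.

Handle seedlings by the root and exclude wounded cells, since their pH is unreliable. If thoroughly infiltrated leaves remain dim, try 20 µM for two hours.

Collect emission at about 510 to 550 nm to avoid chlorophyll, and include a pinched, dye-free leaf, because wounds can autofluoresce green.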